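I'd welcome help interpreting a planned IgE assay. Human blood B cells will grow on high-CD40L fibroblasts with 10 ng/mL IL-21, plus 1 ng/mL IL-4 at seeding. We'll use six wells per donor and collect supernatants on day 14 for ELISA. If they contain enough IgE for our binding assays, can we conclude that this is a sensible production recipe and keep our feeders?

Whenever two stimuli are combined, I ask whether one undermines the other, because an adequate result can conceal a much better one. IL-4 can reduce B-cell survival and expansion, particularly with high CD40L, and strong feeders also delay IgE secretion. For a first-week harvest, I would therefore suggest plentiful low expressers.

You, however, want secreted IgE on day 14. By days 11 to 14, high-CD40L cultures catch up with or overtake low-CD40L cultures on that measure, so the early lag gives you no reason to change. Your conclusion would be reasonable. Keep the feeders, replenish IL-21 as usual, and collect on the day you planned.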